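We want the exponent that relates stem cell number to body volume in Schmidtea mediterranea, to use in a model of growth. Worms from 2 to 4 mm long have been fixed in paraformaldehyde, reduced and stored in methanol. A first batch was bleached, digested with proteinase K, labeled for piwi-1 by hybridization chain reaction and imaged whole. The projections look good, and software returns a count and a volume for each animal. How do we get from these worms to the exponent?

Suppose the true count is N = aV^b, where V is volume. Software finds only cells bright enough to segment, so it reports fN, where f is the detected fraction. Taking logarithms gives

fitted slope = b + (slope of log f against log V).

Larger worms have more deeply buried cells. If those cells are dim, f falls with size and the exponent comes out too low. Projections conceal this because bright outer cells cover the interior.

Keeping f near one requires both labeling at depth and high brightness per cell. Proteinase K supplies the first but little of the second, and SDS supplies neither. DEEP-Clear S1, a depigmenting solution, markedly improves both, even after bleaching. Prepare the remaining worms accordingly.

1. Rehydrate, bleach in formamide/peroxide, and incubate in S1 for 30 minutes at 37°C. Omit digestion, which adds nothing further.
2. Wash in SSCT (5× SSC, 0.1% Triton X-100). Prehybridize for 30 minutes and apply 10 nM probes for two hours, both at 37°C.
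3. Remove probes with four 30-minute changes of HCR wash buffer near 23°C. Signal is about threefold higher than with warm washes, lifting more cells above threshold.
4. Rinse in SSCT, equilibrate in amplification buffer, and add each hairpin at 60 nM overnight at room temperature.
5. Wash in SSCT for over an hour. Post-fix for ten minutes in 4% paraformaldehyde, quench for ten in 0.125 M glycine, and wash.
6. Mount in ProLong Glass for stable stacks. Scale S4 would erase the fluorescence.

Support for S1 comes from one laboratory and concerns signal quality, so counting accuracy still needs checking. Plot cell intensity against depth at fixed settings, and compare manual and automated counts in the deepest single planes of small and large worms. Use irradiated and no-probe animals to check specificity after the gentler washes. If brightness holds up and missed cells do not increase with size, regress log count on log volume to estimate b.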